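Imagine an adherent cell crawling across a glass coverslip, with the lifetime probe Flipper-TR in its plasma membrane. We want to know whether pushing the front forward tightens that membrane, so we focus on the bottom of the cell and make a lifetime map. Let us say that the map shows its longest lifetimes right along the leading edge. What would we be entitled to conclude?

Most of us would first subtract the centre from the edge and call the remainder protrusive tension. But look at an edge that is moving backwards. In U2OS and RPE1 cells, it too has a high-lifetime rim, one or two micrometres wide. Arrest actin in micropatterned HeLa and the rim stays. Probably our optical slice is catching higher-lifetime membrane as it curves up from the glass. So the peak alone tells us little about pushing.

Now look further in. Behind protruding U2OS and RPE1 edges, lifetime falls roughly linearly for about ten micrometres. To find that slope, image every ten minutes so that light does not arrest actin, and select edges advancing or retreating faster than 0.2 micrometres per minute. Profile both at least ten micrometres inward, and fit without the outer two. Then give one micromolar latrunculin A for thirty minutes and repeat in cells that are still spread.

A long slope that disappears depends on actin, and with calibration you can interpret it as tension. That slope is the measurement on which to build your argument.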